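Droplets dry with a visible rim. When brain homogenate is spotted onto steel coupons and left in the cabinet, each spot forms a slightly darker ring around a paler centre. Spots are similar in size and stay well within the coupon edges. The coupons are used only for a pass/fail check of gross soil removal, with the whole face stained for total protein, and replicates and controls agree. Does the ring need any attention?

No, the ring needs no attention. It is the ordinary coffee-ring effect, in which the edge of the droplet stays pinned while evaporation draws liquid outward, carrying protein and tissue particles to the rim.

It would matter if you were sampling only the centre or measuring removal per unit area. You stain the whole face for a pass/fail result, so any residue left at the rim is seen and counted. Your spots are also similar in size and stay on the coupon, and your replicates and controls agree.

Carry on with the same spot volume and drying conditions. If a cleaned coupon ever shows just a thin stained outline, score it as residual soil under your usual criterion, since the thicker rim is often the last part to come off.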